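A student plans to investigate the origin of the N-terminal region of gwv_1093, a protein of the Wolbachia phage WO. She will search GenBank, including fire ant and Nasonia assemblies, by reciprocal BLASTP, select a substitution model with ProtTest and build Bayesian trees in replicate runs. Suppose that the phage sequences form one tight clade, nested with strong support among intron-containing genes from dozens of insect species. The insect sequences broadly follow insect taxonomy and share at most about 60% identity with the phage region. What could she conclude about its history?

She could conclude that the region most likely entered phage WO by horizontal transfer from an insect, probably once, perhaps by way of the Wolbachia chromosome. Nesting within a diverse insect group gives the direction, and the single tight phage clade suggests one acquisition.

Could the insect sequences simply be Wolbachia DNA contaminating the assemblies or inserted into host chromosomes? Such copies should closely resemble the phage sequences and cluster with them. These instead have introns, share at most about 60% identity and track insect taxonomy, as long-established insect genes would. The tree supports an insect origin for this region, although it need not identify the donor species.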